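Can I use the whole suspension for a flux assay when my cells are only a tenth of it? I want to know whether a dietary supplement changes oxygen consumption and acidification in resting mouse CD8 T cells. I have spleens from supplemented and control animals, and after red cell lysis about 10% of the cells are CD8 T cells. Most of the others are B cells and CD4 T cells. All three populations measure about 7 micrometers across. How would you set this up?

Most people would start by purifying the CD8 cells, and you should do so too.

Purification can be wasted effort when the minority cells are far bigger than their neighbors. In overnight cultures of adult rat dorsal root ganglia, neurons make up about a tenth of the cells yet can supply nearly all the oxygen consumption and acidification, probably because of their size. There, you would wash the loosely attached neurons out of sister wells and assay what remains before deciding to purify.

Your populations, however, are all about 7 micrometers across. The CD8 cells have no size advantage, and there is no reason to expect them to dominate either reading. A change in the whole suspension could easily come from B cells. Go ahead with the standard workflow.

1. Process one supplemented and one control spleen together, keeping handling times alike.
2. Isolate CD8 T cells by magnetic negative selection, which leaves the wanted cells unlabeled.
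3. Check purity and viability by flow cytometry, and confirm that both are high and similar between groups.
4. Resuspend the cells in flux assay medium and seed equal live numbers into wells coated to hold suspension cells. Spin gently to form an even layer. Titrate the density beforehand, because resting lymphocytes give weak signals.
5. Put both animals on one plate, with replicate wells and cell-free background wells. Record baseline rates, then give identical injections.
6. Subtract background, check that the cells stayed attached, and normalize to cell number.
7. Average the wells for each mouse, repeat with further pairs, and analyze the animals as pairs.

You can then attribute a difference to the CD8 population, within the limits of the purity you measured.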